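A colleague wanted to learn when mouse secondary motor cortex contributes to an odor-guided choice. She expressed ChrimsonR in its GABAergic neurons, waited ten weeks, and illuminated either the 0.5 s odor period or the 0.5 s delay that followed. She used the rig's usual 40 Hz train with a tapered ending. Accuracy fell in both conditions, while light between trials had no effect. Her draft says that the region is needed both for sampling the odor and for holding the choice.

The draft may credit odor sampling with a deficit that really arose in the delay. Fast stimulation of these interneurons can keep cortex suppressed after the laser stops, for much longer than opsin or receptor kinetics imply. Her taper addresses rebound, and her intertrial control cannot rule out carryover between neighboring periods.

She should make optrode recordings in awake mice with matching expression time. Using 2 ms pulses of 635 nm light at 2 mW from the patch cable, she should deliver 0.5 s trains at 5, 10, 20 and 40 Hz, about 20 times each. Every sweep needs roughly 4 s of baseline and several seconds afterward.

For suppressed units, she should calculate 1 − (train rate / baseline rate) and examine spikes between pulses, rebound and recovery time. The right frequency is the lowest that almost eliminates firing and releases it promptly relative to the delay. About 10 Hz may suffice, although the evidence for that figure is thin. If inhibition lingers at 40 Hz, she must repeat the behavior at the calibrated rate before claiming a role in sampling.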